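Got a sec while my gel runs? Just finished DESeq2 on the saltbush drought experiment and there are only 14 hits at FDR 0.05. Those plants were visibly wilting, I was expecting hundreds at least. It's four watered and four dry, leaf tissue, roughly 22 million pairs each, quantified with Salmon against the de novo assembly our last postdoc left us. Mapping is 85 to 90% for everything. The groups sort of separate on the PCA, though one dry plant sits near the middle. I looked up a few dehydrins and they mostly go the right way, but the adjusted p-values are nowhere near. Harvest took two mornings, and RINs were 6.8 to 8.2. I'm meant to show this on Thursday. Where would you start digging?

I'd start with whether you tested genes or individual contigs. De novo assemblies split genes across isoforms and redundant contigs, giving small, noisy counts even with excellent mapping. If your DESeq2 table has well over 100,000 rows, or each dehydrin appears several times, that's my bet. Summarise with tximport and the assembly's gene-to-transcript map, or cluster with Corset if there isn't one. Keep genes with at least 10 counts in four samples and rerun.

Next, colour the PCA by harvest morning and RIN. If both treatments were collected on both mornings, use ~ morning + treatment. If each had its own morning, the effects can't be separated, and you should say so. Those RINs are usable, so I'd only model them if they track a main axis.

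Then plot dehydrin counts per plant. If the middle plant looks watered, check its label and any pot weights, since it may have been less stressed. With four replicates, one such plant can inflate dispersion considerably. Run without it as a sensitivity check, but only exclude it with independent evidence.

If the list is still short by Thursday, show the PCA, the dehydrin plots and fgsea on all genes ranked by Wald statistic, which can reveal a coordinated response when few genes pass individually.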